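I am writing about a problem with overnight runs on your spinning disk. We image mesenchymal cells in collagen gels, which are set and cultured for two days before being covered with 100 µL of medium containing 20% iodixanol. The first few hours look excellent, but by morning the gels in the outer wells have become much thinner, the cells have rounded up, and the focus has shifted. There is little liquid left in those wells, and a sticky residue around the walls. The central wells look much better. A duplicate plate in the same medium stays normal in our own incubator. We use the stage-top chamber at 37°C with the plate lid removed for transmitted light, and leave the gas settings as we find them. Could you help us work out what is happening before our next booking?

This is almost certainly evaporation. With the lid off, 100 µL can largely disappear overnight, starting in the outer wells. Salts and iodixanol concentrate, so the cells round up, the gel thins and the focus moves. The sticky residue is dried medium and iodixanol, and your healthy duplicate argues against toxicity at the intended concentration.

For the next booking, I would make these changes:

1. Keep the plate covered. A clear lid is fine for brightfield and does not affect fluorescence collected from below. For DIC, use a glass lid. If it fogs, set the chamber's top heater 1 to 2°C above the base.
2. Check the humidity and gas. Fill the humidifier and any chamber reservoir with sterile water, confirm that the gas passes through the bottle, and close unused ports. Set 5% CO2 for standard bicarbonate medium and the manufacturer's recommended flow, since the previous user may have left it high.
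3. Use the central wells, filling the outer ones with sterile water or PBS. Increase the medium to about 200 µL if the wells allow, keeping the final iodixanol concentration the same once the gel volume is counted.
4. Add that medium a few hours early so it equilibrates through the gel. Let the plate settle on the warm stage for 45 minutes before setting positions, and use hardware autofocus if available.

Before risking more cells, run a covered plate of medium overnight with these settings. Weigh it before and after, and compare edge and centre volumes with a pipette, aiming for less than about 5% loss. Loss throughout suggests dry gas or excessive flow, while loss on one side suggests a leak or draught. If it persists, use a gas-permeable optical seal or cover the medium with culture-grade mineral oil, provided you are not using lipophilic drugs.

Treat the later time points from your existing runs cautiously, even in the central wells, because rising osmolality can change migration well before cells look unhealthy.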